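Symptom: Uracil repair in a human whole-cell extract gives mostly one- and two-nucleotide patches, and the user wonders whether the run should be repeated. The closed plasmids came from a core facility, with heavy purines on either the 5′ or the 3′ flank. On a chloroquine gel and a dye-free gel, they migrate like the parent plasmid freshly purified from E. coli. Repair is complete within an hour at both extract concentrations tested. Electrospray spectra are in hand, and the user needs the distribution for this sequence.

The substrates migrate with plasmid taken straight from bacteria, which shows that they are already negatively supercoiled. Short patches deserve suspicion when a circle goes directly from ligation into extract, because it is then relaxed, and relaxed DNA can hide long patches, particularly in frog egg extract. That cause is absent here. There is no need for a gyrase treatment or a repeat run, so analyze the spectra as usual.

1. Assign a charge to each negative-ion peak from the excised fragment. Calculate its neutral mass as charge × (m/z + 1.008), using the magnitude of the charge.

2. Work out the expected product masses. Begin with the starting fragment, add 14 Da for replacement of uracil by thymine, and subtract about 15 Da for each fully ¹³C/¹⁵N-labeled purine replaced.

3. Match the peaks to those masses. A product that has gained 14 Da and kept all its labels shows no replacement on the labeled flank. If the adjacent position was a labeled purine, replacing it too gives a net change of about −1 Da, so take care to distinguish that product from starting material.

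4. Divide each product's peak height by the sum for all repair products. Leave unrepaired material out of the denominator.

5. Read the two flanks separately. Use the 5′-labeled substrate to check for upstream loss before describing products with intact downstream labels as single-nucleotide repair.

6. Record any product that has lost every label as a minimum length, because replacement beyond the last label is invisible.

7. Report the distribution at each extract concentration, together with the sequence and the negatively supercoiled starting state.

The predominance of short patches is a valid result for this extract and sequence under these conditions. The existing time course shows that repair had finished, and the user can report the numbers as they stand.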